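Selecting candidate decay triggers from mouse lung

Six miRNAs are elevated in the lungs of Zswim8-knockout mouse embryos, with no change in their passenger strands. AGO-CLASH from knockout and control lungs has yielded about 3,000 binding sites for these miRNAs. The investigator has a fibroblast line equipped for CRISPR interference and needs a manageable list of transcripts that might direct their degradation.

In mouse tissue, triggers occur among both rare and common chimeras. Abundance says little about the extensive 3′ pairing that usually initiates decay, so a high read cutoff can eliminate them. Proceed instead as follows.

1. Predict duplexes from peaks lengthened upstream by about 10 nucleotides.
2. Accept perfect seed matches in UTRs or noncoding transcripts.
3. Demand six or more contiguous pairs in the miRNA's terminal 13 nucleotides, and reject runs of eight or more mismatches following the seed.
4. Demand positive vertebrate phyloP at both the seed match and the 3′-pairing segment.
5. Order the survivors by minimum free energy against the miRNA's 3′ region alone, lowest first.

Because findings differ across laboratories, verify that established triggers score well. Confirm that the fibroblasts express the candidates and degrade these miRNAs through ZSWIM8, then screen about three per miRNA. Two guides must elevate the miRNA without elevating its passenger. Only endogenous site deletion confirms a hit, and any further increase upon ZSWIM8 loss suggests an additional trigger.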